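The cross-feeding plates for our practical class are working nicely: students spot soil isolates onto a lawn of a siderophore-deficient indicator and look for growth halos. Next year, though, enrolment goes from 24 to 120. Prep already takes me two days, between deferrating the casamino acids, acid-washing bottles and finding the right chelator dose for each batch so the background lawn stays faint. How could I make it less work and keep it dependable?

I'd stop deferrating and let the chelator do the work, with one standardized batch of everything. Buy enough of a single lot of low-iron casamino acids for several years, and replace acid-washed bottles with new polypropylene or a dedicated set rinsed in ultrapure water.

Titrate once for that lot, using the same agar and water you'll use in class. Try a twofold series from your current dose up to about eightfold higher, or 100 to 400 µM if you use dipyridyl. Choose a dose in the middle of the range that gives a faint lawn and clear halos, so small errors won't matter. Freeze the chelator in single-use aliquots.

Freeze one large, washed batch of indicator in 15% glycerol at −80 °C as well, and titrate with those cells, since inoculum variation can look like a chelator problem. With students in pairs and six to eight spots per plate, 75 plates covers the class with spares, or about two liters. Pour the base a week or two ahead and add a seeded overlay on the day, or let students spread the lawn.

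Pilot this alongside your current recipe, and test each batch with a known producer and a nonproducer. If untreated casamino acids give poor halos, Chelex one large 10% stock and freeze it in portions, so you only do that job once. If the lawn is still heavy, try purified amino acids instead, checking that they support good growth with iron. Casamino acids can contain catechol-like iron carriers that Chelex may leave behind and that your indicator might be able to use.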